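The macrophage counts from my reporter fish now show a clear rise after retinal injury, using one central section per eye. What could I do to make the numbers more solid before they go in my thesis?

The biggest improvement would be to count several sections per eye, since one section can hit or miss a patch of injury. I would do the following.

1. Count three to five sections per eye, chosen by a fixed rule and spaced far enough apart to avoid counting cells twice, such as every 50 to 100 µm. For a focal lesion, sample across the lesion at matched positions.

2. Average these to one value per fish, because the fish is your replicate. Around six to eight per group, across at least two independent experiments, is a reasonable starting point.

3. Code the images and count blind, using identical imaging settings. Score only cells with an intact DAPI nucleus, and have a colleague recount a subset.

4. Normalise to retinal length, since swelling or cell loss changes the area.

5. Include time-matched sham controls, as the opposite eye can also respond.

6. Co-stain a subset with L-plastin at each time point. In the first days after a destructive lesion, mpeg1 reporters can miss many apparent macrophages, understating the rise. If yours does, count L-plastin-positive cells regardless of reporter signal, checking that Mpx-positive neutrophils are rare and that H&E shows mostly macrophage morphology. L-plastin and most macrophage reporters also label microglia, so describe the cells accordingly.

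Plot every fish and report the effect size with a confidence interval. If no spare sections remain, a blinded recount of your existing images is still defensible, provided you state the sampling limit and call them reporter-positive cells.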